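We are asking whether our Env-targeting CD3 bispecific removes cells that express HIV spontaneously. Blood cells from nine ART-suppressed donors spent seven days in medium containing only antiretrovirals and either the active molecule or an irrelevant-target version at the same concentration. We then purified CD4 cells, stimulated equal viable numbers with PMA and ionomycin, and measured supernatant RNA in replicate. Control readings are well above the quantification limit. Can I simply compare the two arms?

Yes, compare them directly. Extra vehicle and agonist-only arms matter when cells are pretreated with a stimulant such as a PKC agonist, which can depress their later response and conceal a bispecific's contribution. Your first week included no such stimulant. PMA came only at readout, equally in both arms. For each donor, calculate 100 × (1 − active/control) from the replicate medians, and apply a rank test to the replicates. Report all nine donors. Describe any decrease as a reduction in inducible RNA, since this measurement alone does not prove that infected cells died.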